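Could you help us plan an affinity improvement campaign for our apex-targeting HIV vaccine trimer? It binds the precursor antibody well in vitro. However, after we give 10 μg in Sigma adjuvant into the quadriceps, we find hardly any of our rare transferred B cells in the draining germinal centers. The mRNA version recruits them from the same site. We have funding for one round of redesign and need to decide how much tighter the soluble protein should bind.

Hold the redesign until you know that affinity is limiting. Sharing an injection site with mRNA can hide this kind of protein's activity, because it may prime intraperitoneally while barely working in muscle.

First, give the existing formulation intraperitoneally at the same dose and precursor frequency. Next, measure epitope-specific donor cells in splenic germinal centers on days 8 and 13, along with serum IgG. Run quadriceps injections alongside as the route control, since the effect is not established across trimers. If the spleens respond, your current protein already primes.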